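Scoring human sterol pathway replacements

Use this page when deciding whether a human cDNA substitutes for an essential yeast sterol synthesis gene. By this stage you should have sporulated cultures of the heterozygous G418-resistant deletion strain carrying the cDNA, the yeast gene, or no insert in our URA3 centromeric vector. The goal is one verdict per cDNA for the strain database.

Most people would plate on Magic Marker medium and discard whatever resembles empty vector. That can throw away about a third of functional genes, since partial rescue and even native rescue can escape detection.

1. Use plating only to accept clear, plasmid-dependent positives. Expect to dissect half or more of the constructs.
2. Dissect tetrads from all the others, with both controls, even where the native plate looked good. Incubate nonselectively for a week, because weak rescues emerge late.
3. Test every colony, including small ones and third survivors. Growth on G418 and without uracil, but not on 5-FOA, identifies a deletion spore kept alive by its plasmid.
4. Extend an initial twenty tetrads until about fifteen wild-type spores are Ura-positive, so that poor plasmid transmission cannot mimic failure.
5. Check the controls. Unless the native gene rescues and empty-vector deletion spores die, the verdict is unresolved.
6. Otherwise, score repeated rescue as positive and none as negative. Mark rescue partial if colonies are consistently smaller than native rescues.
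7. Store both assays' results separately and compare them. The miss estimate is tentative, and other groups' experience is mixed.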